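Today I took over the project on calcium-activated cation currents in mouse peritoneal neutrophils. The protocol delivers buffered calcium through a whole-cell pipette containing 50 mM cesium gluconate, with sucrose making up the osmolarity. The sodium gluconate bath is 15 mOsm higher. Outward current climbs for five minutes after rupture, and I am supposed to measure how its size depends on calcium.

I cannot credit that climb to calcium yet. Washing pipette solution into a neutrophil turns on the LRRC8A anion current even when the cell does not swell, and gluconate passes through those channels. Our sucrose recipe makes matters worse, since ionic strength this low can enlarge the current severalfold.

The main change will be 100 µM NPPB in every bath from the outset. Perforated patch would not let me deliver calcium buffers, but I can use it, raising calcium with an ionophore, to see whether NPPB affects my channel.

I will also replace the sucrose with salt until ionic strength is about 150 mM, calculated as half the sum of each ion's concentration times its squared charge. Proton current gets 100 µM free zinc, with total zinc and calcium raised to cover gluconate binding.

The evidence for needing NPPB in gluconate is only qualitative, so I want my own check. Late in pilot recordings, I will switch to chloride outside, keeping free divalents equal and correcting junction potentials. If outward current rises, the calcium series must wait for better block.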